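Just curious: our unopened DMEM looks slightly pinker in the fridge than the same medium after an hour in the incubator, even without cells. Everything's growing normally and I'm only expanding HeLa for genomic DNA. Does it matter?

No, that's normal. DMEM is buffered with bicarbonate, so outside a CO2 incubator it sits slightly alkaline and the phenol red looks pinker. In the incubator it takes up CO2, the pH falls a little, and the colour shifts towards orange-red.

Your cells are growing well and it won't affect the genomic DNA, so carry on. Just cap bottles tightly once opened, as they get pinker as CO2 escapes.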